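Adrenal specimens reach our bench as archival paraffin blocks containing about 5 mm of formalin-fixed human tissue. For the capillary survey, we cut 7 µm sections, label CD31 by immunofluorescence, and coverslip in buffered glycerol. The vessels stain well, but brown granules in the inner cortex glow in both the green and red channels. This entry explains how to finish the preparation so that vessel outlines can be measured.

The tissue being stained is only 7 µm thick and is never solvent-cleared. Copper sulfate needs to precede the antibodies when millimeter-scale blocks are labeled whole and cleared, because later treatment suppresses their specific signal. For these slides, the conventional quench after staining is appropriate.

1. Complete the CD31 staining and washes as usual, since the antibody schedule needs no change.
2. Photograph one stained section and a no-primary control to establish a baseline.
3. Treat both with copper sulfate in ammonium acetate, pH 5, using the standard slide concentration and time. This dims lipofuscin, usually with modest loss of label.
4. Wash in PBS to remove excess copper, then coverslip.
5. Photograph the same fields with unchanged settings. Record background and background-subtracted vessel intensity separately, because copper has not performed equally well in every lab.
6. If the granules are dimmer and the capillaries remain easy to outline, finish the batch with the same timing so that the slides are comparable.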